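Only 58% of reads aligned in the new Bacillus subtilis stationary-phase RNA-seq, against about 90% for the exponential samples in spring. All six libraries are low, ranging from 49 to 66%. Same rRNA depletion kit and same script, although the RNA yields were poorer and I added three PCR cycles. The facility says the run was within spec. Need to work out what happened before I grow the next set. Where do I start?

My best bet is short inserts and adapter dimers. Poor yields and extra PCR cycles fit both, and stationary-phase RNA is often more fragmented. Reads that run into adapter fail end-to-end alignment even when the run is within spec. PCR duplicates alone would still align.

I'll start with FastQC on the unaligned reads from the best and worst libraries, alongside a spring sample, and check the library traces for a dimer peak around 120 to 150 bp. Then I'll trim a million reads with cutadapt, using a 20 nt minimum and removing poly-G tails, and realign. If alignment recovers with few reads lost, it was read-through and I only need to update the script. If many reads are discarded as too short, it was dimers or tiny fragments, and another 0.8 to 0.9x bead cleanup should help before resequencing.

Next I'll check what the script calls aligned. B. subtilis has ten rRNA operons, so poor depletion looks like poor alignment if only unique hits count. The same kit can do worse on degraded RNA, and a jump in multimappers in the log would point to that.

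If full-length reads still fail, I'll BLAST about a hundred. A mixture of human and reagent bacteria suggests background exposed by low input. One dominant organism suggests a contaminated culture, so I'd restreak and check the stock.

For the next set, I'll harvest two to three times more cells, stabilize them immediately and bead beat, since stationary cells are harder to lyse. I'll test that on one culture and check RNA integrity first, then match the spring input and set the cycle number by qPCR. If input stays low, I'll dilute the adapter and add a second cleanup. An extraction blank is worth including too.

The current data may still serve if the cultures were pure, duplication is tolerable and each library keeps a few million mRNA reads.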